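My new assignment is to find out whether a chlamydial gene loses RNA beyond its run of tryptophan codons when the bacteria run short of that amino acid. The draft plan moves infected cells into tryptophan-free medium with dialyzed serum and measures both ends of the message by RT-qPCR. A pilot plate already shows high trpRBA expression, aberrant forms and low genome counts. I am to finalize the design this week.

What would an unchanged ratio mean under this plan? Very little would follow from it. Withdrawal can raise trpRBA roughly a hundredfold and cause persistence while leaving even ytgCR, a responsive gene, unpolarized. Presumably a modest shortage lifts repression while leftover host tryptophan keeps enough tRNA charged, although that is an inference. I need harsher starvation and a control for polarity itself.

1. I'll treat infected HeLa cells with 120 µM indolmycin from 8 to 28 hours after infection. The medium must lack tryptophan, which competes with the drug.
2. I'll run replete cultures as the baseline, and tryptophan-free cultures with vehicle to isolate the drug's effect.
3. I'll confirm with interferon-gamma, which makes the host degrade tryptophan, starting at 0.5 ng/mL in HEp-2 cells and titrating dose and timing.
4. I'll flank the codons with amplicons inside the gene, require 95–105% primer efficiency, and compare 2^(Ct5′ − Ct3′) across arms.
5. I'll accept a treatment only if ytgD:ytgA falls below its control value, since ytgD is normally at least fivefold lower anyway. Indolmycin stays regardless, because polarity across an operon doesn't guarantee it within a gene.
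6. For specificity, I'll use similarly spaced amplicons in tryptophan-free groEL_1 and in ompA, whose many tryptophan codons aren't consecutive. Long exposure may polarize ompA, so I'll pilot the shortest one that moves my positive control.
7. To probe Rho, I'll add 25 µg/mL bicyclomycin for the last four hours and check that ytgD:ytgA recovers. Failure to rescue my gene won't exclude termination.

The treatment difference rests on limited evidence from one gene in serovar L2, with no known severity threshold, and even three consecutive tryptophan codons needn't cause polarity. Any drop could reflect termination or decay, and blaming the codons would require mutating them. A negative from withdrawal alone gets reported as applying only to that condition.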